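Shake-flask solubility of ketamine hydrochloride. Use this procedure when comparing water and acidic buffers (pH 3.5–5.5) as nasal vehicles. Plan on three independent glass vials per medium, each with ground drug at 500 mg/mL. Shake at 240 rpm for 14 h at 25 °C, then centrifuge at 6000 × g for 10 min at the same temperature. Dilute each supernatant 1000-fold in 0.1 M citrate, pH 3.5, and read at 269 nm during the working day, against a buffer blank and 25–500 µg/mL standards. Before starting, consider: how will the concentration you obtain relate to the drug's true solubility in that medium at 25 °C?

Let's follow the drug from the powder. We add 500 mg/mL of a salt that dissolves to roughly 200 mg/mL, so plenty stays solid, and 14 hours of shaking should saturate the liquid. Could the solid become something else? With a pKa near 7.5, only about 1% of dissolved drug is free base at pH 5.5. That may approach the base's own solubility, but any precipitation releases protons and limits itself, while excess hydrochloride keeps the solution saturated. With roughly 0.7 M drug present, we should record the final pH.

Next we spin, leaving the crystals behind. The temperature is unchanged, so nothing should crystallise out. Could fines follow the supernatant and dissolve on dilution? A 5% error needs about 10 mg of solid per mL, which would be visibly cloudy and is unlikely after this spin.

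We then dilute to roughly 200 µg/mL at pH 3.5, where the drug is protonated, far below saturation and too plentiful for glass to remove a meaningful share. Could it decompose while waiting? We would need several percent lost within a day, yet ketamine has no readily hydrolysed group and is routinely stored for years as an acidic aqueous injection. It reaches the cuvette intact, within our standards, with the original vehicle diluted to insignificance.

So our reading, multiplied by 1000, should closely match the true solubility in that medium at 25 °C, within ordinary pipetting error. We report it as hydrochloride, at the measured final pH.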